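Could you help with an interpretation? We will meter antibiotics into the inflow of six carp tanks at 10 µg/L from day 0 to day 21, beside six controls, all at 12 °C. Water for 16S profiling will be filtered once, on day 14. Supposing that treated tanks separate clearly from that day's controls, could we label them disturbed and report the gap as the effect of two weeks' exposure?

Yes, you could, though a lone endpoint in a constantly renewed system does invite a question. Turnover can shrink a difference between the end of a stimulus and its measurement. Carp tank water can look like control water within a week of washout, probably because exchange removes drugs and bacteria, even while the fish's skin stays altered.

That loss needs a drug-free interval, and you have none. Your pumps will still be running on day 14, so the gap cannot have been reduced by washout.

Go ahead with the single date, which also allows the fortnight that low doses can need. Run the usual PERMANOVA against the day 14 controls, with tanks as replicates. Given the separation you describe, label the treated water disturbed and report the effect size.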